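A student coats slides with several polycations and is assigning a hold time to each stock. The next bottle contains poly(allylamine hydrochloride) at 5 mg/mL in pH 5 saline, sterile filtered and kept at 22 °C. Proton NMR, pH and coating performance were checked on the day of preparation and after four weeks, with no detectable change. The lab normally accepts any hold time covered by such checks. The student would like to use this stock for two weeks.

**1. Which polycations need special care when a storage limit is set?**

Those made from 2-(dimethylamino)ethyl acrylate do, because their side-chain esters hydrolyse in water. Moving them from pH 7.4 to 5 slows the initial loss only several-fold, despite a 250-fold drop in hydroxide. Because a fast phase comes before a slow one, a tight limit requires separate early and late rates measured in the storage buffer.

**2. Which detail decides whether this bottle needs that treatment?**

The identity of the polymer decides it. Polyallylamine contains no esters, and its amino groups are attached through bonds that do not hydrolyse under these conditions. It may share a concentration, a buffer and a purpose with the acrylate polymers, but it lacks the reaction that makes them shift charge.

**3. What should go on the label?**

The student should write the two-week date, following normal practice. The four-week checks were made under the intended storage conditions and cover that period comfortably. There is no need for intensive first-day sampling or a two-slope fit, and ordinary clean handling is enough.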